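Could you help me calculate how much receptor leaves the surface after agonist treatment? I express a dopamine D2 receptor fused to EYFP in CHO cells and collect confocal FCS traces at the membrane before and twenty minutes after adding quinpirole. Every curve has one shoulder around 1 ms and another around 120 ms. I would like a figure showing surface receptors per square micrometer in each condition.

Most people would fit membrane diffusion with millisecond blinking and divide the particle number by the focal area. That could hide the loss you want to measure. Your focus is about 2 µm deep, so the early shoulder may come from receptors moving inside the cell. A blinking fit counts them as surface receptors.

Fit this instead:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

N is the apparent particle number, T the dark fraction, f the fast share of the diffusion amplitude, and G∞ the offset. Calibrate the lateral radius w₀ and axial-to-lateral ratio s. Start τT at 5–10 µs, keep it far below τfast, and convert diffusion times with D = w₀²/(4τD).

Validate on a few cells from each condition.

1. Most importantly, double the pinhole diameter. Diffusion times should grow. If the fast time stays put, model it as photophysics.
2. Replace the 3D term with an exponential and compare weighted residuals. Adjusted R² can prefer the wrong model.
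3. Focus slightly into the cytoplasm. An internal pool raises f without changing either D.
4. If you can, use a construct labeled with a membrane-impermeant dye. Before internalization, f should be small.
5. Blot cytosolic and membrane fractions for EYFP. Intact fusion found only in membranes, with no free tag, argues against cleavage.

If the assignment holds, estimate surface density as (1 − f)N/(πw₀²), after background correction, and compare conditions. This assumes equally bright surface and internal particles, and it counts a receptor cluster as one particle. Agonist could change brightness by packing receptors together, so call the density apparent.

Report f separately as fast intracellular diffusion, without claiming a particular carrier. Support comes from transiently expressed adrenergic receptors, so these controls are necessary for D2.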